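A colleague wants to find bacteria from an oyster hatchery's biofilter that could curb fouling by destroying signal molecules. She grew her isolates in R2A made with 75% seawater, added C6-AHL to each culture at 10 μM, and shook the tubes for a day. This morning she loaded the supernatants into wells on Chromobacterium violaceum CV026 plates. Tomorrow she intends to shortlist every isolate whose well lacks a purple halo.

These plates cannot support a shortlist. Seawater R2A can abolish the CV026 response to this dose without any cells, so even inactive isolates could qualify. She should keep that medium for growth only, pellet 0.5 mL of each culture, remove all the liquid, and resuspend the cells in 0.5 mL of phosphate-buffered saline (PBS) containing 10 μM C6-AHL. After shaking overnight at 30°C, she can load fresh plates. A missing halo counts only if AHL incubated alongside in cell-free PBS still gives a clearly purple one.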